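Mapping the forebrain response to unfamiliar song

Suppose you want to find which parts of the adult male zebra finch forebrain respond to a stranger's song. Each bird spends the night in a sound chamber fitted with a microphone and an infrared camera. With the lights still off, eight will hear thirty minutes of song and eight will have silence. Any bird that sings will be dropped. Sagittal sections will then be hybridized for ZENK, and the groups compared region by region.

ZENK in a section reflects what the bird recently did as well as what it heard. Playback can set half or more of zebra finches hopping, even in total darkness. Hopping induces ZENK without any hearing, around the anterior song nuclei, lateral to HVC and RA, and in somatosensory areas. A simple group comparison can therefore label movement areas as auditory. Measured stillness must decide both inclusion and sample size.

1. Pilot the playback and estimate the fraction p that stays awake, silent and still. Test about n/p birds to keep n. At p = 0.5, eight listeners require sixteen birds. The expected loss rests on little evidence, so use your own pilot.

2. Blind to treatment, count hops, steps and wing movements during the session and the preceding hour. Include controls, whose movement noise can activate auditory areas and shrink real differences.

3. Before viewing sections, derive a stillness cutoff from resting controls, since no validated one exists. Admit only awake, nonsinging birds within that cutoff to the primary comparison. Report exclusions, which may favor less responsive birds.

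4. Process movers separately, ideally adding birds that move without playback.

5. Measure song nuclei, auditory borders and movement areas separately in serial sections, because they can lie tens of micrometers apart.

6. Plot regional expression against movement. To allow for saturation, try log(expression) = a + b × log(1 + movements) + c × playback, coding playback as 0 or 1. This separates the effects only if the groups overlap in movement.

7. Recheck the video if a supposedly still bird shows induction in cerebellar lobule VI or the anterior striatum.

Call a region hearing-responsive when still listeners exceed still controls, and movement-associated when induction is confined to movers. Do not simply mask movement areas, because parts of the posterior lateral nidopallium and adjacent ventral mesopallium respond to both.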